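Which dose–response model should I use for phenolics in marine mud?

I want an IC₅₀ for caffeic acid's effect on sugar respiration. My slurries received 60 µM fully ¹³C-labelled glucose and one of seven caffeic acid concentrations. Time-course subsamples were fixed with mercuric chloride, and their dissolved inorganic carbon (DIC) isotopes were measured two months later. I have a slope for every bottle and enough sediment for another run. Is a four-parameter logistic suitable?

A logistic is reasonable, but validate the slopes first. Mercury does not always halt metabolism, and strongly inhibited bottles leave the most glucose for survivors to respire in storage. Inflated late samples can then hide inhibition and shift your IC₅₀.

Unless you saved frozen samples, use that second run. At every time point, zero included, freeze 2 ml unpoisoned at −20 °C immediately, alongside the 3 ml you fix. Measure its labelled and native glucose by GC–MS, then test each vial:

[DIC] × (sample ¹³C atom fraction − natural atom fraction) ≤ 6 × labelled glucose consumed.

Remove and report any that overshoot by more than the combined analytical error. Refit the slopes with withdrawal, headspace and dilution corrections, divide by the glucose pool's labelled fraction, and fit your curve to those rates.

Some consumed glucose becomes biomass or fermentation products, so this screen can overlook minor failures. How often fixation fails is unknown, so check yours beforehand by adding label to fixed slurry water and reading vials immediately and after your full storage period. If labelled DIC grows, store for less time or improve fixation.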